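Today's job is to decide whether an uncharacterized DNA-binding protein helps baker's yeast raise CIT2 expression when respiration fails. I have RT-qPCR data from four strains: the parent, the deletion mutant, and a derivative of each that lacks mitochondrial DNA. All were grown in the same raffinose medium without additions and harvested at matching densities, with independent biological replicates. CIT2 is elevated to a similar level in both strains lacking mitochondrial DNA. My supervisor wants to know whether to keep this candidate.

I would hesitate over a preserved response if it came from a reactive inhibitor. Such a compound can activate the promoter separately from blocking respiration, as cyanide appears to do at *Candida albicans* AOX2, and the true relay then looks dispensable. That would call for comparing selective inhibitors and treating cells that lack the target.

These cultures received no inhibitor. Their respiratory defect is genetic, so there is no compound whose second activity could be supplying the induction. The usual comparison will do.

I will normalize CIT2 to stable reference genes and put all four strains on one linear scale. Within each background, I will subtract expression in the respiring strain from expression in the strain without mitochondrial DNA. Then I will divide the mutant's increase by the parent's increase and estimate the uncertainty from the replicates.

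If that ratio is near one with a reasonably narrow interval, I will report that the protein is not required for CIT2 induction after mitochondrial DNA loss in raffinose, and recommend moving to the next candidate.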